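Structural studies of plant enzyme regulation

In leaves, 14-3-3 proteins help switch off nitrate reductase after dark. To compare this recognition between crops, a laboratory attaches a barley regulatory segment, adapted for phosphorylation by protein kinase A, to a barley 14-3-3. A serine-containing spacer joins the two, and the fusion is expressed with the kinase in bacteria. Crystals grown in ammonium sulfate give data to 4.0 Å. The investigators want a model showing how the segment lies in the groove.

The usual approach is to transfer the peptide from a mammalian complex, but this assumes a register and direction that a 4.0 Å map will hardly challenge. The kinase may also modify a spacer serine whose arginines lie downstream. Read backwards, that stretch mimics a normal motif and can fill the same groove. Such binding is only sparsely documented, so treat the intended site as a sensible hypothesis and test it.

Begin by noting every serine and threonine beyond the folded domain, along with any arginines two or three residues before or after it. Compute maps with the grooves empty. A lone peak in the pocket could be sulfate from the drop, so look for attached backbone.

Then establish where the chain comes from. Display symmetry mates and find each nearby subunit's conserved C-terminal tryptophan, because the tail may belong to another dimer. Measure from its alpha carbon to that of the pocket residue. Dividing this distance in ångströms by 3.5 gives roughly the minimum number of residues required. A 28 Å gap needs at least eight, for example. Earlier candidates are eliminated, whereas later ones could still arrive by looping.

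The most informative step is to follow the tether and count how many residues fit, observing which end of the groove it enters. Unbroken density with too little room for the intended count implicates the spacer.

Build all surviving candidates forwards and backwards under one refinement protocol. Judge omit density, connections, geometry and large side chains groove by groove, since occupants can differ. Where nothing separates them, deposit only supported backbone and phosphate, and call the assignment ambiguous.

Finally, count and locate phosphates by mass spectrometry, which shows what is modified but cannot show what is bound. Changing spacer serines to glycine or alanine and re-examining the density is more decisive. Constructs for other crops should use spacers lacking serine and threonine.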